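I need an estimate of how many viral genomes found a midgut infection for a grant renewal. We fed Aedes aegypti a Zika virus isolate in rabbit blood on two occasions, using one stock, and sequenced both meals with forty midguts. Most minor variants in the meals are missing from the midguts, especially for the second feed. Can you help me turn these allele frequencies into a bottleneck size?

Check that the missing variants were really in the meals before fitting anything. A bottleneck model treats their disappearance as evidence of few founders. However, RNA from blood can carry a batch-specific excess of false G>U calls, probably from guanine oxidation. This can multiply apparent input diversity several times and make a bottleneck look too tight. Sequencing everything together does not prevent it, and ordinary read filters can pass it.

1. Call variants in each meal and midgut separately at matched depth. Estimate background from any plasmid or transcript controls, remembering that they never met blood. Avoid a flat 2% threshold, since real input variants may lie mostly below 1%.

2. Count all twelve substitution classes in genome orientation, without pooling G>U and C>A. Calculate each X>Y rate as Y bases at consensus X sites divided by total depth at those sites.

3. Put the spectra of both meals beside those of the midguts, and plot variants by position, colored by class. This comparison decides the analysis. Widespread, rare G>U enriched only in a meal points to damage. Enrichment in all libraries points to something shared, such as preparation. If spectra are comparable, fit the model without correction.

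4. If only one meal is affected, use the other as the input for both feeds. If both are, sequence the stock. If that is impossible, remove G>U across the frequencies showing the excess from meals and midguts alike. Record those calls as uncertain, because some may be genuine.

5. Recompute all diversity measures, including those from raw counts, with and without G>U. Per-site nucleotide diversity is about 1 − Σp², with p denoting each allele's frequency. Check whether the meals agree better and whether midguts still show a loss.

Then fit the bottleneck using both the original and checked inputs, and report the difference. These corrections are precautions resting on sparse evidence, so include the spectra that justify yours.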